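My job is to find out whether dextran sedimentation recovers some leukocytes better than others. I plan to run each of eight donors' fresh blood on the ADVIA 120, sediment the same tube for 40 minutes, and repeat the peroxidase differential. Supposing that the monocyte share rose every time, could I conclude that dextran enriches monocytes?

Donor variation is the obvious worry, but each tube is its own control. More troubling is that the procedure under test could alter the trait used for sorting. Perturbed cells can lose a marker that was dependable at rest. In zebrafish retina, a macrophage reporter labels essentially all immune cells until injury, when many apparent macrophages lack it, possibly because they turn it down.

My marker is myeloperoxidase, and only my second reading follows a disturbance. I could see "enrichment" with perfectly equal recovery.

So I couldn't conclude that. Sedimentation, however gentle, makes neutrophils discharge myeloperoxidase, moving some into the monocyte gate. I'll take totals from the unaffected nuclear baso channel, and fractions before and after from flow cytometry with lineage markers. Multiplying concentration by volume and fraction will give the numbers from which to calculate each cell type's recovery.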